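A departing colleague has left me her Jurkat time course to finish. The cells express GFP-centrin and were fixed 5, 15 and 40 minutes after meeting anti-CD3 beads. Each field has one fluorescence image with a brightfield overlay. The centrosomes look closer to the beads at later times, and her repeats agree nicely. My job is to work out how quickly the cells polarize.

What else would shrink that distance over time? Jurkat cells are capable of pulling whole beads inside, which could bring bead to centrosome in every repeat. I know of no measured uptake rate, so I will look at actin-stained z-stacks. Merely dropping those cells could leave an odd minority. The time course belongs on flat activating glass, where I can count centrosomes arriving at the middle of the contact in side views. Primary T cells would need the uptake check too, with only proven surface contacts scored, and glass again if internalization were widespread.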